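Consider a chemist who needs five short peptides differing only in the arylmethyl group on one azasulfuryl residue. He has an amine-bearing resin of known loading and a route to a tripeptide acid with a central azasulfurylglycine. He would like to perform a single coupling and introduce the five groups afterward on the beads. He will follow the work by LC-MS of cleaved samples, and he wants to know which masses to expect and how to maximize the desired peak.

Each product peak records what the resin's amine captured. Intact transfer gives the unsubstituted target mass, M. However, the activated fragment can split and transfer just its protected first residue, giving M − 94 − R, where 94 Da is azasulfurylglycine and R is the fragment's C-terminal residue mass. Direct coupling can make this peak dominant. Both paths consume amine, so recoupling cannot repair the loss.

Fragments substituted on the sulfonyl-bound hydrazide nitrogen couple well, so that position must be occupied during activation. Alkylation requires it to be vacant afterward, which suggests Fmoc. The N-terminal group must then survive piperidine, which suggests Alloc.

It follows that he should treat the Alloc tripeptide tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4) in aqueous dioxane, purify, and liberate the acid with 1:1 TFA/dichloromethane. He then couples with acid, diisopropylcarbodiimide and HOBt (1.25 equivalents each), caps, removes Fmoc with 20% piperidine, and alkylates.

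Deprotonation probably triggers the splitting, but this is unproven and proportions may vary between sequences, so he should look for both peaks.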